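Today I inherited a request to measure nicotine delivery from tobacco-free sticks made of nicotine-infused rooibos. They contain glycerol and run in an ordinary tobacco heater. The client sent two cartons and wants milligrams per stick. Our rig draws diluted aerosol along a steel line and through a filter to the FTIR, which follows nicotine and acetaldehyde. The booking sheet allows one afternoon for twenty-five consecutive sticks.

The leaf is different, but this is still a wet aerosol carrying nicotine through shared plumbing. With heated tobacco, the residue can become an expanding nicotine sink, even on rigs that handle cigarettes well. Averaging the late, level readings could shortchange the client. I have no direct evidence for rooibos, so I must look.

I will run ten sticks from a clean line and fresh filter, with dilution that keeps flow steady and tails visible. For each, I will integrate nicotine mass concentration above background and multiply by total diluted flow under matching conditions. I will also time its peak against acetaldehyde's.

If nicotine starts slipping behind or shrinking, only the sticks before that point count, including the very first. I will then rebook the afternoon as several runs of perhaps three, cleaning and changing filters between them, and quote the cutoff and the mean and spread across runs.

Recovery after cleaning, air-only puffs and a pad comparison by chromatography will test my interpretation. If timing and recovery hold throughout, longer runs are fine.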